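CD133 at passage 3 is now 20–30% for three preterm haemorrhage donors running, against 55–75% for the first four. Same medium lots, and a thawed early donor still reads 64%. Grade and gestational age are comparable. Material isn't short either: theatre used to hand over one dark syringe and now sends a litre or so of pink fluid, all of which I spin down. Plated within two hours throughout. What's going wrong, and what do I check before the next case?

The likeliest cause is the switch to washings. The dark syringe was probably the first CSF drawn before irrigation, whereas a pink litre is mostly irrigation fluid. Washings tend to give cultures much poorer in CD133-positive cells, and three passages don't close the gap. The reason is uncertain, but shed germinal zone cells may collect in the standing CSF and leave with the first draw. Your thawed control argues against medium or staining.

Ask the surgeon what changed and when, which irrigant they use, and whether the first aspirate is now discarded, sent to the diagnostic lab or mixed into your litre. Request it in its own capped, labelled syringe, drawn with minimal suction before any irrigant enters. Culture it alone, since pooling would probably lower purity. Keep washings and any clot or tissue fragments as separate backups.

For the backup, limit time spent in irrigant and losses from spinning large volumes, though this is unlikely to replace the first draw. Have the washings brought over promptly, spin in conical tubes at 300 to 400 g for 10 minutes, and respin some supernatant to check for losses. Seed by viable nucleated count, because sparse progenitors need more doublings to reach passage 3.

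Meanwhile, compare early and recent donors for days to passage 3, SOX2 and CD45. Flat, SOX2-negative cells would suggest another population taking over. Washings do contain some stem-like cells, so expanding the earliest vials and sorting for CD133 may rescue those lines.

Donors vary widely, so confirm this at the next case. Culture aspirate and washings separately at matched density, measuring CD133 at isolation and passage 3. If only the aspirate does well, you have your answer. If both are low, look at surgical technique and days since the bleed.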